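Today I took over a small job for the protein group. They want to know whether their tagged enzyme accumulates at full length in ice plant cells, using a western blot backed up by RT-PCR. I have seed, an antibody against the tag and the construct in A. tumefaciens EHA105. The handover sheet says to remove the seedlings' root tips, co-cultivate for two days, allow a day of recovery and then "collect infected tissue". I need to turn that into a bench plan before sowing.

I should harvest cotyledons for both the protein and the RNA. The cut root sounds like the "infected tissue", but in young ice plants EHA105 gives expression chiefly in cotyledons, occasionally in hypocotyls and at no level detectable by GUS staining in roots. A root extract could give a blank blot from a good construct, and whole seedlings would probably weaken the band. I will still remove the tips, because more seedlings transform that way, although the reason is unsettled.

1. I will infect at three days old, with bacteria induced in acidic AB-MES medium containing 200 µM acetosyringone. Five days is nearly as good, but week-old seedlings respond poorly and cannot be counted on for cotyledon expression.
2. I will infect a parallel batch with intron-containing GUS, matching our strain and promoter if possible, and stain the seedlings whole. Bacteria cannot splice this reporter, so it will show which plant organs express.
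3. After two days of co-cultivation and one of recovery, I will detach the cotyledons, blot them dry and freeze them immediately, without hypocotyls or roots.
4. I will size the pools by weighing spare pairs and using n = target mass / mass per pair, keeping RNA samples below column capacity. Until I have my own staining rates, I will assume that about three quarters of the seedlings contribute. Far fewer of the cells may express, so the protein band could be faint.
5. I will include a plant reference transcript, a no-RT control and a plasmid control in the PCR, and uninfected cotyledons on the blot. If only the reference appears, I will examine the stained seedlings before doubting the construct.

The support for this choice is limited and comes from staining, which could miss weak root expression. If we change the plant, strain or delivery method, I will map expression afresh.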